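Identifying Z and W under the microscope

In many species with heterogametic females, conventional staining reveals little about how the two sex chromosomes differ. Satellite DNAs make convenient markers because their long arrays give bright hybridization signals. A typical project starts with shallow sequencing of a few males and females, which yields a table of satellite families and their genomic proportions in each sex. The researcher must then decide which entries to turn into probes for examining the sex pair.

A satellite's read count sums its copies on every chromosome and says nothing about where they sit. A prominent W block can thus vanish into a large autosomal total, and a family marking opposite arms of Z and W can appear unbiased. Conversely, one animal's expanded autosomal array can create the greatest female excess in the table, both relative and absolute.

For these reasons, choose half or more of the probes without reference to sex bias. Take families found on related species' sex chromosomes, then those sharing a supercluster with ribosomal DNA, then a mixture of the most abundant tandem families and moderate ones near 0.1–0.25% of the genome.

Draw the balance from families lacking male reads or having a normalized female/male ratio of at least 2 or under 0.75. Proceed from abundant to rare, without discarding scarce, strongly female-biased families, which may be confined to W.

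These proportions are guides based on few species. Accept a marker only when its location or intensity distinguishes the pair consistently, checking several animals of each sex.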